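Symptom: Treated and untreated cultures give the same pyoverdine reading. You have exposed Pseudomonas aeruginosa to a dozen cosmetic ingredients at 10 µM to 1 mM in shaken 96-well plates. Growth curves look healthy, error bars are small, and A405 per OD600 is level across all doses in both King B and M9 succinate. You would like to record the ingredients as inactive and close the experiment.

Writing "inactive" at this point could turn a property of the plate into a claim about the ingredients. Oxygen can be limiting in shaken wells whichever medium they contain, and inhibition is hard to see when control production is already restricted. Losses of roughly a quarter to well over half can go unnoticed. The essential fix is to regrow the cultures in well-aerated flasks.

1. Put 5 mL of M9 succinate in each 50 mL Erlenmeyer flask and shake at about 180 rpm. Do not exceed this one-tenth fill.
2. Carry over all twelve ingredients if you can, since the plate gives no clue which might respond. Use the top screened dose that leaves growth normal.
3. Start a plate at the same time with identical inoculum, medium, solvent and temperature. Each vessel type needs its own solvent controls and three or more biological replicates.
4. Consult growth curves so that you harvest both at a similar phase.
5. Read supernatant A405, subtract the matching blank, and divide by OD600. Include ingredient-only blanks, as undissolved material scatters light.
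6. For each vessel type, divide the treated value by the control value to obtain R and its confidence interval. The percentage lost is 100 × (1 − R).
7. Set the ratios side by side, then the controls. Lower control output in the plate points to a limiting format.

When both intervals rule out a change that matters, record no substantial effect under the named conditions. When the vessels disagree, record both and run dose responses in the one that responded. If you skip the flasks, limit your statement explicitly to microplate cultures.

This behavior is documented for only one strain, and oxygen has not been separated from mixing, dispersal or binding to plastic. Before blaming aeration, try several fill volumes in identical flasks, measuring dissolved oxygen if possible.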